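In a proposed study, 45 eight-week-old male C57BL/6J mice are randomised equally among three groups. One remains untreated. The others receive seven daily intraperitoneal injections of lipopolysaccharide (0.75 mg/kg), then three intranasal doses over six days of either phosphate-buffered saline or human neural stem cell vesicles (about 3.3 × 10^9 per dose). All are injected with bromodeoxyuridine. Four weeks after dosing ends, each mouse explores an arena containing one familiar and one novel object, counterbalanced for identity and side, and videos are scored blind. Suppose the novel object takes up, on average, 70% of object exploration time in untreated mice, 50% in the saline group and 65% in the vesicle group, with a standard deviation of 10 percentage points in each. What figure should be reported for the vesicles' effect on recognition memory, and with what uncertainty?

The comparison I want is vesicles against saline, since both groups receive lipopolysaccharide, intranasal dosing and the same handling. If that comparison proved misleading despite counterbalancing and blind scoring, I'd look first for something that changed exploration without changing memory.

Lipopolysaccharide does cause lethargy, and a mouse that barely inspects the objects during familiarisation could later score at chance. However, testing comes about five weeks after the last injection, whereas overt sickness at this dose usually resolves within days. The score is also a share of each mouse's own exploration, so moving less does not by itself pull it towards 50%. To create a 15-point gap, saline mice would need to explore so little that they scarcely learned the objects, while vesicle mice explored adequately. That seems unlikely this late, and total exploration times from the videos would reveal it.

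I also consider the untreated group's lighter handling. It could contribute to their 70% score, which makes a claim of 75% rescue less secure, but it cannot bias the comparison between the two dosed groups.

With 15 mice per group, the standard error of the difference is 10 × √(2/15), or 3.65 points, and the t multiplier for 28 degrees of freedom is 2.05. I would report that vesicles increased novel-object preference by 15 percentage points over saline, with a 95% confidence interval of about 7.5 to 22.5 points (p ≈ 0.0003). That equals a discrimination index gain of 0.30 (0.15 to 0.45) and supports improved recognition memory in lipopolysaccharide-treated mice.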